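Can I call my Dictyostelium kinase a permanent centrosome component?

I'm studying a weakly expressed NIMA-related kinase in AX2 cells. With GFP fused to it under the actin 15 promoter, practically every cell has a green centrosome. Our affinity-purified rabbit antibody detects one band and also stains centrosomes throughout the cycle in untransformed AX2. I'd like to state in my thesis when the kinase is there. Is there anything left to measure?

Yes, native timing is still open. Overexpression can make a transient protein look permanent. Separately, your antibody could recognize a permanent coiled-coil protein of similar size, hidden in that one band despite purification. Both errors give the same picture, so agreement validates neither. You need to film a knock-in.

1. Flank codon-optimized mNeonGreen and a resistance cassette with the last 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Add no promoter to the fusion. Linearize, transform and confirm replacement by genomic PCR.
2. If it is too faint, keep native expression and use tandem mNeonGreen with a flexible linker. Give the copies different codons to limit recombination.
3. Coexpress red tubulin. Interphase microtubule breakdown is time zero, and spindle elongation marks anaphase.
4. Keep log-phase cells overnight in low-fluorescence medium, then refresh it with 2 mg/mL ascorbic acid to limit light damage. Take spinning-disk stacks of about ten slices, 0.3 µm apart, every 15 seconds. A random field usually gives a mitosis within a couple of hours and lets you catch early arrival.
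5. Score appearance and disappearance in each cell. Since mitosis varies in length, use t/A for events before anaphase and (t−A)/(C−A) for later ones, where t is event time, A is anaphase onset and C is cytokinesis. Negative values precede mitosis. Report means, standard deviations and cell numbers.
6. Compare growth, development and mitotic duration with AX2. Check that the fraction of positive unsynchronized cells roughly matches the fraction of the cycle occupied.

The kinase may indeed be permanent. If a healthy knock-in says otherwise, favor it, but write "not detectable," since faint pools can be missed and tags can alter targeting. The evidence for cross-reaction in such conflicts is thin, so stain null or depleted cells, if feasible, before blaming your antibody.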